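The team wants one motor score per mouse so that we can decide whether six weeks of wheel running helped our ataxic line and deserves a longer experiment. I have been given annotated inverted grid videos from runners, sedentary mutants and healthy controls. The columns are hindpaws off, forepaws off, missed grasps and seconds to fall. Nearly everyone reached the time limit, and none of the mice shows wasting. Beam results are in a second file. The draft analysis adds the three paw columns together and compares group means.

I should take hindlimb releases out of that sum before judging the exercise. Capable mice sometimes hang by their forepaws, whereas ataxic mice seldom give up their hindpaw hold. If running restores that behaviour, the draft would report recovery as harm, and we might abandon something useful. Latencies at the ceiling would not expose the mistake.

I will revisit the footage under coded labels. Hindpaws off with forepaws holding becomes its own outcome, tentatively favourable. Missed grasps and grip losses that cause a fall stay apart from it, and forepaw releases get no sign. I also need pause number and total paused time, both unfavourable. Many pauses last under 3 s, so I will pilot a 1 s floor and then freeze it. Unequal hang times call for dividing by seconds suspended.

Before building any single score, I will check each direction against the beam using Spearman correlations within each genotype and treatment group. This interpretation rests on little evidence, and even a favourable shift could reflect less fatigue or more exploration.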